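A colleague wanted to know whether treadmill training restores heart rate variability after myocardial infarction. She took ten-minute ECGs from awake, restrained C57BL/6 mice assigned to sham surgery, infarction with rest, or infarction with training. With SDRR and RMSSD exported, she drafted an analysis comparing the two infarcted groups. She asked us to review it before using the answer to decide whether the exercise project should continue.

A quick verdict that training does nothing could end the project when there was never a measurable deficit to reverse. Under restraint, C57BL/6 mice have so little variability that infarction barely lowers SDRR or RMSSD. She should first compare her resting infarcted mice with the shams. If both are similarly low, these data cannot test restoration.

For a repeat, she should select the strain by its baseline in her own restrainer. C57BL/6 × 129/Sv F1 hybrids begin around three to four times higher and can lose roughly 60–80% after infarction, giving training something to restore. Laboratories disagree on this, so she should record ten-minute pilots from both backgrounds after her usual acclimatisation and confirm a severalfold gap. That gap should vanish ten minutes after intraperitoneal atropine (0.5 mg/kg) plus propranolol (1 mg/kg).

She can then use the pilot spread to power for partial recovery from a more modest deficit, keeping shams to verify that deficit. Because about half of infarcted hybrids die, each survivor requires about two females or 2.5 males.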